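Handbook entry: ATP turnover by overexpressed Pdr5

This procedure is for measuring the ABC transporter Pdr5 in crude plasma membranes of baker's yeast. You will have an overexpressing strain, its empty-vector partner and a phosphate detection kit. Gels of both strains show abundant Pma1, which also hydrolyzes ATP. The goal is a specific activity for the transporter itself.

1. Hold both cultures in ice-cold water for an hour before lysis. Withdrawing glucose lowers Pma1 activity by around 80%. Vanadate cannot do this job, because it inhibits Pdr5 too.

2. Store the membranes at −20 °C for several days and thaw once. This alone roughly halves Pma1 activity, glycerol notwithstanding, and after starvation it can make the pump undetectable.

3. Match storage times, since the transporter can also lose up to about half its activity.

4. Subtract the identically handled empty-vector rate from the overexpressor's rate to remove the remaining host activity.

5. Verify suppression in empty-vector membranes using separate wells with no inhibitor, 400 µM vanadate and 40 µM oligomycin. Pma1 is the vanadate-sensitive rate minus the oligomycin-sensitive rate, so equal drops mean no detectable pump. Oligomycin-resistant transporter variants invalidate this check.

6. Include fresh, unstarved membranes as a positive control, and compare fresh and thawed portions once. Suppression is not established for every strain or storage condition.

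7. Label these stocks as unsuitable for Pma1 measurements, which need same-day membranes from fed cells.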